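The protein smURFP, built from paired chains, needs a green pigment before it can glow. Bacteria can be equipped to make both, but urge them to produce the protein at full tilt and most chains emerge without it. The pigment supply probably cannot keep up.

Clinical chemists meet a similar reversal when measuring the blood lipid sphingosine 1-phosphate. Centrifuging removes platelets that would exaggerate the result, but spin too long and hard and the figure creeps back upward, possibly through leakage from compressed red cells. These unrelated processes trace the same kind of curve, on which effort helps up to a point and then hurts.

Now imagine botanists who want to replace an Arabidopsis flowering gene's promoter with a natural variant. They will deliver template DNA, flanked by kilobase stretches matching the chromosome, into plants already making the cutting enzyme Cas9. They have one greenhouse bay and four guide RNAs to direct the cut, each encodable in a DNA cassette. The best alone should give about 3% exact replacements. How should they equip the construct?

They too have a dial to turn on a process that already performs well, and the highest setting may lie on the downward slope. Their dial is cassette number, and their product is an exact replacement. Additional cassettes may bring no more cutting and can make exact events several times rarer, perhaps because the cutting complexes compete or obstruct repair. The usual quick test, which detects one join between template and chromosome, can stay reassuringly positive while the greenhouse fills with unusable plants.

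They should use one cassette of the best guide and screen at least a hundred transformants, accepting only those in which PCR from outside both matching stretches recovers the whole correct replacement. Extra cassettes are chiefly worth trying where a lone guide does poorly. As the record across laboratories is mixed, they should test any larger construct beside the simple one and choose by exact replacements.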